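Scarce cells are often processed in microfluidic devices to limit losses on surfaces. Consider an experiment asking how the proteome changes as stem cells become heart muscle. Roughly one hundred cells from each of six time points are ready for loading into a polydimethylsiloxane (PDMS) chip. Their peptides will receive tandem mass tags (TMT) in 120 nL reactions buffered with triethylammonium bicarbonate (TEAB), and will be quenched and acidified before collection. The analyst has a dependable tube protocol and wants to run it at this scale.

The part of a tube protocol that most needs changing is the quench. When hydroxylamine is followed by formic acid within PDMS, the channels may darken and develop bubbles, which can dislodge liquid and interrupt flow. Since acid releases carbon dioxide from bicarbonate, the natural response is to replace the TEAB or adjust the pressure. The quencher should be changed first. Tris, whose primary amine reacts with surplus TMT, avoids the problem even with TEAB and 5% formic acid.

Prepare the device by treating it for one hour with 0.01% dodecyl maltoside, then rinsing and drying it. An albumin coating would divert label from the sample. Exclude protease inhibitors from the digest, as they increase missed cleavages. Neat acetonitrile permeates PDMS quickly, so dissolve the tags in 10% acetonitrile with 100 mM TEAB at the last moment, and label for one hour.

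To quench, introduce one volume of 200 mM Tris at pH 8 for every three volumes of reaction. Here, 40 nL gives 50 mM. Incubate for an hour with shaking, because mixing by itself can outlast the conventional 15-minute quench. Then double the volume with 160 nL of 10% formic acid, which requires a total capacity of 320 nL. Samples with acid-cleavable surfactant can be held for 55 minutes at 40 °C, while others may be ready sooner. Finish by pooling and desalting on C18.

Three controls support the procedure. Photographs of a blank chip should show no loss of clarity on acidification, and any change is investigated by withholding first the quencher and then TEAB. An unlabeled peptide introduced after quenching should gain no tag, or else the Tris step needs more time or reagent. Finally, a search treating TMT as variable should distinguish complete from partial labeling.

Neither the concentration threshold for the incompatibility nor the resulting peptide loss has been measured. Hydroxylamine remains suitable when both quenching and acidification are done in tubes.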